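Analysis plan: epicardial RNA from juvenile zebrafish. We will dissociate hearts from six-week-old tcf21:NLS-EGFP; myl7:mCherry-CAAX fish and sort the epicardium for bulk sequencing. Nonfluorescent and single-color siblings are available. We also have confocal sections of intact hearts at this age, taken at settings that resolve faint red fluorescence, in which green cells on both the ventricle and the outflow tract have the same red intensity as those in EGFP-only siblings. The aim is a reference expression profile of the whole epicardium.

The usual approach is to collect EGFP-positive, mCherry-negative cells, and its flaw is that it discards any true epicardial cells with some red signal. That happens with this reporter pair at 96 hours post fertilization, when part of the ventricular epicardium is weakly mCherry-positive. A strict gate then depletes the ventricular contribution and probably over-represents the outflow tract.

That evidence covers only one stage, so other ages need a direct look. Our sections already supply it: epicardial cells in both regions are at background in the red channel. Excluding red events will not favor either region, and we will use the standard gate.

1. We will dissociate all pools under the same conditions and select live singlets by scatter, pulse shape and a viability dye compatible with both reporters.
2. We will set compensation and thresholds with the nonfluorescent and single-color hearts, then view mCherry across all EGFP-positive singlets.
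3. We will collect EGFP-positive, mCherry-negative events as epicardium. Occasional double-positive events will be discarded as probable doublets or contamination.
4. We will collect mCherry-positive, EGFP-negative cardiomyocytes from the same suspensions for comparison.
5. We will confirm that the epicardial samples are enriched for postnb, wt1a and aldh1a2 and depleted of sarcomeric transcripts relative to the cardiomyocytes.
6. We will sequence independent pools and report normalized expression, together with the age, lines, gates and fraction of events discarded.

The profile will be described as tcf21-positive epicardium from whole juvenile hearts. It will include both ventricular and outflow tract cells, as the aim requires, and needs no additional fraction or regional correction.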